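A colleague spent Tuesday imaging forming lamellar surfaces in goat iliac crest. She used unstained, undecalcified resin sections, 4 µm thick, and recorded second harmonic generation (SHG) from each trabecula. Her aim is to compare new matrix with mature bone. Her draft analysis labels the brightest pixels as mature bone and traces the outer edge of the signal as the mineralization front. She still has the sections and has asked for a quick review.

In sections like these, deep unmineralized osteoid should give brighter SHG than adjacent mature bone, although it has far fewer fibrils. Its collagen molecules appear to be ordered already, and mineral may attenuate the signal from bone. Her labels are therefore probably reversed, and her front lies too far out by the band's width, roughly 8 µm but variable. I recommend these steps, especially the second and third.

1. Capture both regions in one frame, exciting at 910 nm and detecting at 450–460 nm. Set the gain on the bright band to avoid saturation.
2. Map mineral on that very section by backscattered electrons or calcium and phosphorus mapping. Even the next section differs too much.
3. Register the images on osteocyte lacunae. Outer edges mislead because osteoid can be invisible in backscatter. Provisionally label the bordering band with SHG but little or no mineral as deep osteoid.
4. Rotate crossed polarizers. Deep osteoid shows birefringent bands continuous with the lamellae, whereas superficial osteoid lacks birefringence. Goldner trichrome on a neighboring section can show the deep layer in red.
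5. Calculate (osteoid − background)/(bone − background) from neighboring regions with similar lamellar orientation, expecting a value above one. Use the calcium profile to treat the roughly 10 µm mineralization gradient separately.
6. Check fibrils independently. Transmission electron microscopy should show few, or small-angle X-ray scattering should show orientation without the 67 nm reflection. That absence alone is inconclusive because mineral strengthens the reflection.

The evidence is thin, so she should estimate the ratio across her own goats. Reimaging after decalcification would probe the role of mineral. Some forming surfaces lack the deep layer, and she should not assume this ordering in woven bone, superficial osteoid, thick specimens or decalcified tissue.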